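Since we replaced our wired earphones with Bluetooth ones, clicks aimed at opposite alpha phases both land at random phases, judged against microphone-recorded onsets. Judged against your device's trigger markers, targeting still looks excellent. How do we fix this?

Go back to wired earphones. Bluetooth typically adds 100 to 300 ms of delay, which can drift and change between clicks or connections. An alpha cycle lasts about 100 ms, so a 25 ms variation is already 90°. The markers look excellent because they record when the click was requested, before that delay.

To confirm, plot the interval from marker to microphone onset for about 100 clicks in time order. A constant delay would rotate both conditions while leaving them tight and opposite, although predicting several cycles ahead also blurs real alpha. Variable delay scatters them further, so a fixed correction is unlikely to rescue this.

Repeat that test with the wired pair, with audio enhancements off and a small, fixed buffer. Aim for jitter under about 2 ms, compensate for the mean delay, and check that the microphone-based phases are again about 180° apart. If you switched because of electrical artifacts, use air-tube insert earphones. If you need wireless, use an analog radio in-ear monitor, which adds very little delay. Even low-latency Bluetooth modes usually add tens of milliseconds and would need validating.

The Bluetooth sessions can't support the planned comparison, but wherever you recorded the microphone you can sort trials by the phase actually hit, estimated from pre-click EEG, and analyze them as a random-phase experiment.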